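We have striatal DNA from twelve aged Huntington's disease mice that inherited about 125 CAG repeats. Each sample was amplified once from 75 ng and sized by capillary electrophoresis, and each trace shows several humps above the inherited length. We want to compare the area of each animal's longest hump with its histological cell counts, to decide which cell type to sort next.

Using these areas directly could assign a cell type to a hump that the next PCR would not show.

Consider how a hump forms. Of N input copies, a fraction f belongs to it, and a fraction e amplifies early. It therefore descends from about Nef molecules. Poisson counting gives a standard deviation of √(Nef), hence a relative error of 1/√(Nef). For N = 10,000 and f = 0.05, this is 4.5% if every copy amplifies, but 45% if one in a hundred does.

This explanation is unproven, and DNA mass cannot reveal e, so the error must be measured. Run about eight independent PCRs on a few samples to obtain the standard deviation s. A mean of n reactions has standard error s/√n, so a target error d requires n = (s/d)². Give every mouse at least three to five reactions.

Normalize each trace by total area, fit Gaussians, and match them across reactions. Report each peak's mean position, height and area, their standard deviations, and its detection count. Compare only recurring peaks with histology, after checking with known mixtures how strongly longer alleles are underrepresented.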